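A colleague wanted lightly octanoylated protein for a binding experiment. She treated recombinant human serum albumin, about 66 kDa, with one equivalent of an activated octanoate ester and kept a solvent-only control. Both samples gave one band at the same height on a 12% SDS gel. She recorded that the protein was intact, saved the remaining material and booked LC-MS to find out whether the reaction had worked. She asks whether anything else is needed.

Calling the reaction a failure because the bands match would be a mistake, and she has avoided it. One octanoyl group adds 126 Da, about 0.2% of this protein's mass, which an ordinary gel cannot resolve by size.

That argument can fail for small acidic proteins that bind SDS poorly. His-tagged E. coli GcvH, at about 16 kDa, runs visibly faster on 12% SDS-PAGE once octanoylated. Her acceptor, however, is a 66 kDa albumin, a kind of protein that migrates predictably enough to serve as a size marker. Matching bands are expected whether or not it has gained an acyl group, and intact mass is the right readout. She should proceed as planned.

1. Quench any remaining ester with Tris, and treat the control identically, so that labeling does not continue while the samples wait.
2. Desalt both samples into a volatile buffer such as ammonium acetate, because nonvolatile salts suppress the signal and form adducts.
3. Run the control first by denaturing reversed-phase LC-MS, using water and acetonitrile with 0.1% formic acid. These conditions release fatty acid that is merely bound to albumin. Note any forms already present in the starting material.
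4. Run a blank and then the treated sample, and deconvolute both protein spectra with the same settings.
5. Look for new peaks at the control mass plus multiples of 126 Da. Albumin has many lysines, so a distribution is expected.
6. Estimate the average number of groups by multiplying each peak's intensity by its number of added groups, summing, and dividing by the total intensity. Treat this as approximate, since the forms may ionize differently.

The gel remains a useful check for degradation, and there is no reason to spend time optimizing it in search of a shift.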